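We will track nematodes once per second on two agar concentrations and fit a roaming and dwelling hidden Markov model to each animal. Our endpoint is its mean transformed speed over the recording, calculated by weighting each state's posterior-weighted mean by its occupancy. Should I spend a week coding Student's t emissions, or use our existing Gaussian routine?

Imposing a distribution can push its errors into the fitted quantities, much as ignoring an early burst of pollutant uptake by plastic inflates the fitted rate. In worm tracks, Gaussians turn outliers into false switches, and your bouts may well be fragmented.

For that to mislead you, though, your answer must depend on which frames go to which state. It doesn't. Each frame's state probabilities sum to one, so weighting the state means by occupancy simply returns the average of all frames. Any segmentation gives the same number.

Use the existing Gaussian routine. Calculate the endpoint for each animal as planned, and compare the two agar concentrations with animals as your replicates.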